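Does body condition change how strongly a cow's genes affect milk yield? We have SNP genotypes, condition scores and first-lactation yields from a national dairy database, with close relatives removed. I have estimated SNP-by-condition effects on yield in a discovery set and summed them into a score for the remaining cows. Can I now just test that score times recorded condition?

Condition is itself heritable, and yield might modify its genetics. If so, recorded condition contains g×yield, where g is a genetic value. Your product then contains roughly g²×yield and predicts yield automatically. Robust standard errors cannot remove that bias.

Build an additive polygenic score for condition from discovery data, confirm that it predicts condition, and fit this in the remaining cows:

yield ~ additive yield score + recorded condition + interaction score + (interaction score × condition's polygenic score) + covariates.

Test the product, then swap traits and repeat everything, correcting for both tests. One-way significance supports that direction only if the other test had reasonable power.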